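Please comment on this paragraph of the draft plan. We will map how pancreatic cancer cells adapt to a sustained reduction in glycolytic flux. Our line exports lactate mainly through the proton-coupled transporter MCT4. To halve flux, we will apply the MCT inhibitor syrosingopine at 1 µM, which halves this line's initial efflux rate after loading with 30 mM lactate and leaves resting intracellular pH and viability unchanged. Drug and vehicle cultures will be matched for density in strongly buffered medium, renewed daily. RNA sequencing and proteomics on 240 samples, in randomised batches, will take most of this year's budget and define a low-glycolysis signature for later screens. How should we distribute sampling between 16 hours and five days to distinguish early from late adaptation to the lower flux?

The sampling times depend on when flux falls and whether it stays down, so let's follow what happens after the drug goes in. Lactate accumulating outside, or medium acidifying, could distort the later samples, but matched density, strong buffering and daily renewal largely deal with that. Unchanged pH and viability also argue against a signature of acid stress or dying cells.

What about the calibration itself? Initial efflux after a 30 mM load measures export capacity at an imposed lactate concentration. In a growing cell, that concentration is free to change. If we disable half the transporters, production briefly exceeds export, internal lactate rises, and each remaining transporter carries more. MCT4 is known to have a fairly low affinity for lactate, so there is probably room for this. Well below saturation, roughly doubling internal lactate would restore the original export rate. Because the pool is small relative to its throughput, that could take minutes to an hour or so, long before your first sample. Results on this compensation are mixed, though: lactate output largely recovers in some cell lines and stays lower in others.

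Could the extra lactate slow glycolysis anyway? It could, by raising the NADH to NAD ratio or acidifying the cytosol. The steady pH gives no support to the second route, and nothing here shows that the first would cut flux by half. The real risk is that all 240 samples describe cells with raised lactate and nearly normal glycolysis. They could still give a convincing, reproducible signature, which would then mislead every later screen.

I think a sustained halving is unlikely at this dose, so I would not allocate the samples yet. First measure glucose consumption and lactate release in drug and vehicle cultures, in the actual medium, over short windows around 16 hours, day two and day five, normalised to cell number. If both rates stay near half, divide the samples evenly across 16, 24, 48, 72 and 120 hours, at a fixed interval after feeding. If they are close to control, as I expect, replace the perturbation with one that limits glucose entry, titrated against those same rates, before spending the budget.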